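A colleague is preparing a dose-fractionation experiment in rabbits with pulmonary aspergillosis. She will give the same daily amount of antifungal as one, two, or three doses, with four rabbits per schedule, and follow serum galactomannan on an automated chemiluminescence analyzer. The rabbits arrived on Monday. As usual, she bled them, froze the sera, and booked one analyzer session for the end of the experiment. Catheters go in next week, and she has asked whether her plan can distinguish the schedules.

An analyzer's signal combines antigen from the infection with anything reactive that the serum already contained. Some uninfected rabbits are strongly positive and stay that way. If two land on one schedule, it will look ineffective, and she may choose the wrong exposure measure. Changing instruments cannot be assumed to remove that background, and subtraction cannot recover changes that it masks.

My main request is that she move her first analyzer booking to this week. She should fix an eligibility cutoff on this platform's own scale, check it against uninfected animals, and run the arrival sera before surgery. Any rabbit that is positive again on a fresh bleed should be replaced. She needs another run within a day before inoculation, with the results read before randomization. Everything collected afterward can wait for a blinded final session.

Late exclusion is a poor fallback. If a third were affected, a group of four would shrink to two or fewer about 40% of the time. The true frequency is poorly known and could be zero here, so this week's readings should determine how many reserves she orders.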